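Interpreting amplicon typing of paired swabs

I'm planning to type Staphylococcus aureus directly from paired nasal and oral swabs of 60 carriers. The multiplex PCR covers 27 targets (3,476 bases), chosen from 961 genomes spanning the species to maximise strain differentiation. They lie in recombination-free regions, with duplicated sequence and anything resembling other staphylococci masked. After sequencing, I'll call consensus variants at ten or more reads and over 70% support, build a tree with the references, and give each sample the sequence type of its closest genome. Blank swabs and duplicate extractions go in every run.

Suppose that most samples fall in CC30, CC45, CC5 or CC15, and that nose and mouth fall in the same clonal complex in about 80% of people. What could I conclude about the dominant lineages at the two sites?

The obvious reading is that four common human lineages dominate, and that most carriers have the same dominant lineage in nose and mouth.

The panel covers only about 0.1% of the genome and was deliberately selected, so could it put samples in the wrong groups? That would require different clonal complexes to look alike at these targets, through too few informative sites, recombination, or sequence from other species. However, S. aureus is strongly clonal, and its major complexes are separated by many fixed differences. Conventional MLST distinguishes them with a similar length, about 3,200 bases. Your targets were chosen to discriminate across the species, with recombining regions avoided and confusable sequence masked. Selecting variable sites can distort branch lengths, and a short alignment can blur closely related sequence types, but neither should turn a CC30 sample into CC45.

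The agreement between sites is also well beyond chance. If four lineages were about equally common, unrelated swabs would match roughly a quarter of the time.

The straightforward reading therefore holds. CC30, CC45, CC5 and CC15 are the main dominant lineages in these carriers. About 48 of the 60 have the same dominant clonal complex at both sites, while about 12 have different ones. This describes the majority lineage in each swab, and a match means a shared clonal complex, which need not be an identical strain.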